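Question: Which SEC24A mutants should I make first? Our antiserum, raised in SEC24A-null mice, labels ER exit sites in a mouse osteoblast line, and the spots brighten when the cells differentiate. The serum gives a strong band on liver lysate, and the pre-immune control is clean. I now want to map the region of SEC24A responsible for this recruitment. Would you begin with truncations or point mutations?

Best answer: Your only blot is of liver, while the recruitment happens in osteoblasts. You have not yet shown that these cells contain SEC24A. Its paralogs also occupy exit sites, and a null mouse can make antibodies against relatives it still expresses, which a pre-immune control would miss. If SEC24A is scarce, you could be mutating it to explain the behavior of SEC24B.

Before cloning, blot undifferentiated and differentiated cells beside liver for all four SEC24 proteins. Start with 25 µg of lysate and 2–8 ng of each purified standard, adjusting to bracket the signals. Identify your serum's bands by removing each protein genetically in material that expresses it.

Then repeat the differentiation and staining with control cells, SEC24A-null cells and verified paralog knockdowns. If the spots vanish without SEC24A, begin with truncations to narrow down the region. If they still brighten, that signal belongs to something else, and the knockdown that removes it tells you which protein to study. For a mixed signal, adsorb the serum against the purified paralog and validate it again before measuring recruitment.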